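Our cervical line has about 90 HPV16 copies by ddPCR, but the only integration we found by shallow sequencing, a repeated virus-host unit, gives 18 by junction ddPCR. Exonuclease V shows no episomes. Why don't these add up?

They probably count different things: junction ddPCR counts virus-host units, while the viral assay counts every copy of its target. I'd consider these explanations in order:

1. There are other integrations. One virus-only, head-to-tail array could hold the remaining 72 copies behind just two host junctions, which shallow sequencing can miss while detecting your amplified ones. HPV capture sequencing may find them.
2. Each unit contains a viral concatemer. Eighteen units carrying five viral copies each would give 90. Shallow short reads easily miss this because head-to-tail joins look like ordinary circular HPV sequence.
3. The junction assay undercounts. Linked repeats share a droplet and register once, so digest with an enzyme that separates them and spares the amplicons. If there is rain, run an annealing gradient too.

First, repeat both assays on the same digested DNA with the same reference. If the gap remains, run an HPV Southern blot on the same passage with an enzyme that cuts the virus once. Head-to-tail copies give a 7.9 kb band, and the junction bands should hold about a fifth of the signal if 18 is right. To separate the first two explanations, use a pulsed-field gel and an enzyme that cuts the host part of the unit but not the virus. Five full genomes per unit predicts about 40 kb plus flanks, while extra bands suggest variable units or other sites. Fiber-FISH with viral and flanking probes also distinguishes them, provided you score fibers lacking flanking signal too.

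If Southerns aren't routine for you, go straight to nanopore sequencing, aiming for reads over 50 kb. Count the viral copies between host segments directly, and look for long virus-only reads.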